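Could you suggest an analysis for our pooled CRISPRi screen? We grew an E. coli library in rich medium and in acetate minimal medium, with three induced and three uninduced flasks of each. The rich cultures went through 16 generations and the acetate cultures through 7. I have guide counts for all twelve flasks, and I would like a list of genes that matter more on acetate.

The usual move is to divide each log2 fold change by generations, but depletion often levels off. A guide that bottoms out equally in both media would look over twice as costly on acetate, and every replicate would agree.

Plot rich against acetate fold changes. A straight trend of slope 16/7 permits simple division. Otherwise, do this:

1. Convert to counts per million, drop poorly covered guides, and average each medium's uninduced flasks to get baselines, b.
2. From each induced abundance x, estimate strain doublings as n = m + log2((x + 0.5)/b), with m equal to 16 or 7.
3. Align all six induced columns together using limma's normalizeBetweenArrays(N, method="cyclicloess"), giving n*.
4. Rebuild induced counts as b × 2^(n* − m), restore original read totals, and round. Keep uninduced counts unchanged.
5. Replot, then test the interaction in DESeq2 with ~ medium * exposure. Code exposure as induced/uninduced if the slope is now near one, or as generations of induction if it is near 16/7.

This correction is unbenchmarked and can erase real global differences, so measure growth rates of your best hits individually.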